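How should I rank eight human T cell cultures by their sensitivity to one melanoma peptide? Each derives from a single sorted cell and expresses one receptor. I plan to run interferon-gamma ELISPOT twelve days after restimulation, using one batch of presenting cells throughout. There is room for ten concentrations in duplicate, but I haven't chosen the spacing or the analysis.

Best answer: People will warn you about variable presentation, but your single batch takes care of that.

What made me pause was reducing a whole culture to one figure. When members of a group behave differently, the many can drown out the few. In worms, for instance, a test across all deaths can miss a diet that changes only early mortality. In a polyclonal T cell line, the majority likewise sets the half-maximal concentration, or EC50, and rare high-avidity clones show up mainly as a tail at low doses.

That requires a mixture of clones, though, and each of your cultures is a single clone. Its midpoint describes just what you want to rank.

So use the ordinary method. Space your doses about threefold around the expected midpoint, covering baseline and plateau, and include no-peptide wells. Fit one sigmoid per culture and rank by EC50, lowest first.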